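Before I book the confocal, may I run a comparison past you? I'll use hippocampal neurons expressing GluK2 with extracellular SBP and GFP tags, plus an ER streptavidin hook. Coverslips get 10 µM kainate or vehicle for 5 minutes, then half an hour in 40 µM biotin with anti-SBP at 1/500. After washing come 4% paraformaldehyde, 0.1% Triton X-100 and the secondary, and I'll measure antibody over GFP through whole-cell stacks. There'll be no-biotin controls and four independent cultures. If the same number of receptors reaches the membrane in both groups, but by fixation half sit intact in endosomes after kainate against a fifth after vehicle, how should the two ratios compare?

Your secondary will report any anti-SBP that bound during the live incubation and is still in the cell. One worry is that endocytosis hides delivered receptors, but the antibody is present throughout release and travels inward with them. Triton then gives the secondary access to endosomes, and whole-cell stacks include them. Without permeabilisation, you would see 50% against 80%, an apparent drop of nearly 40%, but your protocol counts both pools. Receptors that never leave the secretory pathway stay unlabelled because free primary is washed away first, and the no-biotin controls show the background from leak and nonspecific uptake.

Could receptors be internalised before the antibody finds them? That would matter greatly if surface visits were much shorter than the binding time. At a plausible antibody concentration of roughly 10 nM, binding takes minutes, and with half the receptors still outside at fixation, residence is probably around ten minutes or more. A modest undercount after kainate is possible, but most should have a similar chance of labelling.

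Acidic endosomes could also dim GFP and inflate the ratio in live cells. Fixation and permeabilisation collapse that pH gradient, however, and since the receptors are intact, degradation takes nothing from the denominator.

The two ratios should therefore be about equal, given comparable expression. Your readout measures cumulative arrival at the membrane, largely regardless of where receptors sit at fixation, so a substantial fall after kainate would point to reduced delivery. I would book the confocal.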